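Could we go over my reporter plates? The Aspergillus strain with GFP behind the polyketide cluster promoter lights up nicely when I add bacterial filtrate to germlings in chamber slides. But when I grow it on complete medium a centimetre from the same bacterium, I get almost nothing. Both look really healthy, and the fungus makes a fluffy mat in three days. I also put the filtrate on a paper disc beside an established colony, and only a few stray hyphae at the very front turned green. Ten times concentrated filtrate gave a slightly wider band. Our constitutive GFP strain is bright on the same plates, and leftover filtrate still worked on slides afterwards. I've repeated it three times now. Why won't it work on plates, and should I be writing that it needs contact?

No, don't write that it needs contact. Cell-free filtrate induces the reporter, which shows that contact is unnecessary, at least in germlings.

Most likely, there is too much fungus on your plates. The slides contain young, sparse hyphae, while a thick mat probably leaves too little inducer per cell. The stray green hyphae at the front fit this, as does the wider band with concentrated filtrate. Older or aerial growth may also respond poorly, and rich medium may repress the cluster. Poor diffusion comes next. Your controls already argue against a GFP detection problem or spoiled filtrate.

For the co-culture, keep the fungus sparse with agar containing salts but no added carbon or nitrogen, since even minimal medium gives dense growth. Cut two 15 mm wells, trying several spacings, and fill one with supplemented Aspergillus minimal agar and the other with bacterial medium. Inoculate each and watch the thin mycelium facing the bacterium for about a week. Include a fungus-only plate to check that your strain spreads and that starvation alone doesn't light the reporter.

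The explanation isn't certain, so test the causes alongside:

- Spread about 10,000 to 100,000 spores on thin plates of both complete and minimal medium. Once they reach the germling stage used on slides, add a filtrate disc, with a sterile medium disc as a control. A halo on both implicates colony density or age, while a halo only on minimal medium suggests nutrition.
- Put a drop of filtrate directly on another part of each lawn. If that glows but the disc does little, the problem is delivery.
- Test germlings on slides in both liquid media, which checks repression without involving agar.

Image at your usual slide interval and again the next morning. View from below or invert an agar block onto a coverslip, and include the untagged parent to check autofluorescence.

Alternatively, grow the bacterium for about three days on whichever medium worked, then seed dilute spores right up to its edge. If co-cultures fail while filtrate works, test a plug of agar from beside the bacterium on your germlings, since it may not make the inducer on plates. Germlings on a thin agar pad with filtrate are a good fallback.

For now, you can write: "Cell-free filtrate induced the reporter in germlings, whereas induction in established colonies was confined to a few leading hyphae."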